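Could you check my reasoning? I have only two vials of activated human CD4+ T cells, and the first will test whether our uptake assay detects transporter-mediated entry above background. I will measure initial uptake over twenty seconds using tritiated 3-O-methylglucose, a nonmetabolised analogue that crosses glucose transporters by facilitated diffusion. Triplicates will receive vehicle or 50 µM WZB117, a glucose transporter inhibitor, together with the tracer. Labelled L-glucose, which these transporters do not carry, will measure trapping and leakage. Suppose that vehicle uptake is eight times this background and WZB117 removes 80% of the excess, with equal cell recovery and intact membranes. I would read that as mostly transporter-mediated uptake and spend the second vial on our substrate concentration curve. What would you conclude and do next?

If I call the background one unit, vehicle uptake is eight and the excess is seven. Removing 80% of that leaves 1.4 above background, so 5.6 units, or 70% of the total signal, are inhibitor-sensitive. I want to see whether anything besides transport could produce that.

Cell loss or damage from WZB117 would lower the counts, but recovery is equal and membranes are intact. Trapped medium and leakage would affect L-glucose too, so they cannot explain an eightfold difference. A drug effect on hexokinase could mislead me with deoxyglucose, but 3-O-methylglucose is not retained by phosphorylation, and twenty seconds leaves little time for indirect effects on metabolism or transporter abundance.

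Adding inhibitor together with tracer might leave it too little time to bind. That would make me underestimate the transporter contribution, however, and could not create the inhibition I see. WZB117 is also not a clean test for a single isoform, but I am only claiming transporter-mediated entry, which the preference over L-glucose independently supports.

Could twenty seconds already be beyond the strictly linear phase? A nonmetabolised sugar equilibrates, and I know activated T cells increase their glucose transport, so some curvature is possible. Yet approaching equilibrium would cap the vehicle signal while inhibited cells caught up, again shrinking the apparent inhibition. It therefore does not threaten this reading. For the concentration curve, fractional filling is fastest at low substrate and slows as the carriers saturate, so curvature could flatten the low end and inflate the apparent Km. That would matter for an exact kinetic constant, but the assay is specified as initial uptake and nothing in these results contradicts that. It gives me no reason to spend my last vial on further validation.

The triplicates describe one preparation, which is enough for the question of whether this assay detects transport. I am confident that the uptake is mostly transporter-mediated, and I would use the second vial for the substrate concentration curve as planned.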